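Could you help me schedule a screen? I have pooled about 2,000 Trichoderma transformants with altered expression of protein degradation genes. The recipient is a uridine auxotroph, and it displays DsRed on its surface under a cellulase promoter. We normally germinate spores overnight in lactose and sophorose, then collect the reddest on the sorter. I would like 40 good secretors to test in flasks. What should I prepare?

Fluorescence in a screen like this builds up as each cell makes and exports reporter, so clones separate only if their modification affects what currently limits that output. Overnight germlings have barely begun secreting. Degradation probably becomes limiting under a much heavier load, and your best clones could look ordinary the next morning. I would induce for three days, then make protoplasts so that the cells fit the nozzle. You might expect wall removal to strip away the DsRed, but enough signal remains for sorting.

Take the parent through every step beside the pool. Start fresh spores in minimal medium with 2% glucose for 24 hours at 28 °C. Move one-tenth volume into minimal medium with 2% microcrystalline cellulose, and shake at 160 rpm for 72 hours.

On sorting day, collect the hyphae and digest them at 30 °C in osmotically stabilized buffer containing 10 mg/mL lysing enzymes and 1 mg/mL cellulase. Once protoplasts are plentiful, filter off hyphae and cellulose, keep the cells in about 1 M sorbitol, and run at low pressure.

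Look for a bright tail beyond the parent. If there is none, try harvesting later. Deposit the brightest cells individually into minimal medium with 2% glucose and 1 M sorbitol. Expect to lose about two-thirds, so fill 120 wells for your 40 clones. Shake gently for 96 hours at 28 °C, then spot 10 µL onto potato dextrose agar for spores.

Measure endoglucanase in flasks around day five of induction. Divide by mycelial protein, since leftover cellulose distorts dry weight. Use a marker-matched parent, because your auxotroph may underproduce and flatter every transformant.

This approach rests on limited experience, and neither the timing explanation nor the best harvest time is established. Follow secretion over time to see when it climbs in your strain, and assay some random picks to learn whether sorting helped.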